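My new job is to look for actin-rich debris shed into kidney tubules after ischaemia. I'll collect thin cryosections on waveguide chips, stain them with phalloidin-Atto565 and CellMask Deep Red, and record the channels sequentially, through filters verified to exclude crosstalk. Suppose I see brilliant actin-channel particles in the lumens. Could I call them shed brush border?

Bleed-through is the first objection I'd hear, but the verified filters dispose of it.

What bothers me is that I'd be identifying loose particles purely by their label, in a doubly stained sample. Two stains can jointly create objects that neither creates singly, and away from recognisable anatomy there is little to tell those from real ones.

A lumen is largely exposed waveguide, where the excitation is strongest. Deposits there would look like debris, and I would overestimate the injury.

So no, I couldn't. Co-staining with phalloidin and CellMask leaves dense spots of actin label on these chips, whether the phalloidin carries Atto565 or Atto647N. The reason is unknown, but phalloidin alone doesn't do it. I'll give one section phalloidin at about 1:100 for 15 minutes, and put its neighbour on another chip for CellMask, bleaching the chip-bound dye through the waveguide before recording. I'll score debris only on the phalloidin section, and only if the bare waveguide outside the tissue is clean.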